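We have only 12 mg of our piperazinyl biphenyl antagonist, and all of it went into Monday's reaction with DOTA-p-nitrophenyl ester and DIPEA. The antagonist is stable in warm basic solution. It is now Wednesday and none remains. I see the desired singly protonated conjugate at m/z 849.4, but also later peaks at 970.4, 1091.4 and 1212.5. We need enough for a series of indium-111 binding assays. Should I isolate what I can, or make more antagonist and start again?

Stir the whole reaction at 70 °C for about 3 hours before you purify it, and do so without concentrating or acidifying it. Your three unknowns rise in steps of 121.02, which marks them as the desired conjugate with one, two and three p-nitrophenyl groups on the chelator. Warming in base cleaves those groups. Isolating the 849.4 peak today would cost you all the antagonist tied up in the other three, and a fresh reaction could give the same mixture.

When the time is up, inject a cooled sample and confirm that 849.4 has grown at the expense of the heavier ions. Use those ions as your guide, since excess ester also liberates p-nitrophenol. Should any linger, carry on an hour at a time, provided nothing is degrading. The conditions are practical ones, and the exact benefit is something only your own traces can show.

Next, remove the solvent and use preparative C18 with water/acetonitrile and 0.1% TFA, tracking p-nitrophenol at 317 nm. Lyophilize fractions that are 95% pure or better, excluding any with adducts or bound metal.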